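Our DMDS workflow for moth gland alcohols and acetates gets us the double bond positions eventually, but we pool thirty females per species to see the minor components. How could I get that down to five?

Use selected ion monitoring and inject more of the sample, which together should cover the sixfold gap.

1. Extract five glands from virgin females at peak calling in 30 µL hexane for 20 minutes.
2. Run a little untreated to establish chain lengths, then calculate the candidate adduct fragments.
3. Add 50 µL DMDS and 5 µL iodine in ether (60 mg/mL), and hold overnight at 40 °C.
4. Quench with thiosulfate, extract twice with hexane and concentrate to about 5 µL, avoiding dryness.
5. Inject 2 µL splitless, monitoring both fragments and the molecular ion.

Rehearse with 1 ng of a standard before spending females. If alcohols tail, acetylate them, using a separate aliquot to distinguish them from native acetates.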